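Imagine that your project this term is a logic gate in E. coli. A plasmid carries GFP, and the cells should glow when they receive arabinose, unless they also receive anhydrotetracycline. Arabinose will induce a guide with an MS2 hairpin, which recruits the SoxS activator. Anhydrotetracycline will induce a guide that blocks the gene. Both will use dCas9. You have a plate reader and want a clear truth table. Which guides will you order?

Most of you would order an ordinary sgRNA for the blocking job. Then the one well that ought to glow would barely do so. With these two kinds of guide on one gene, activation is very weak even before the blocker is induced. And inducing an ordinary sgRNA knocks activation down even if it has nowhere to bind. Competition for dCas9 is a possible explanation, but it is unproven.

So put the identical MS2 scaffold on both. Yes, your repressor now recruits an activator. Place it downstream of the promoter and it represses anyway, while the upstream guide gets its activation back.

Not every lab sees the same results, so you will make a second reporter without the blocking site. Give both reporters all four inducer combinations. Then ask two questions. Does anhydrotetracycline reduce activation in the reporter with no site? With arabinose alone, is the real gate much dimmer than that control? You want two noes, and an off state dark enough to call zero. Order two matched guides, and run those eight conditions first.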